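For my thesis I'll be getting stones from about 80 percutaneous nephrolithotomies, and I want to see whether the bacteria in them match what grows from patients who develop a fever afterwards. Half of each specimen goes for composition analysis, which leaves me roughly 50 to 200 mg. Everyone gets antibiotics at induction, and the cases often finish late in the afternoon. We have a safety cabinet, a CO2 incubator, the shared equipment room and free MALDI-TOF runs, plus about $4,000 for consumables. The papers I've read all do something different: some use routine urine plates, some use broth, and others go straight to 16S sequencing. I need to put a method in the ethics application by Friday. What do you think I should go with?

I'd use quantitative culture plus enrichment broth, with MALDI-TOF identification, because matching infections needs live isolates.

Refrigerate stones in sterile saline and process by morning. Rinse three times to reduce antibiotic carryover, culturing the last rinse. Weigh and homogenize in 1 mL saline, preferably in a shared bead beater with sealed, reinforced tubes and steel beads. Counts can be low after antibiotics, so bacteria left trapped in coarse fragments can mean a false negative. Start with one 15 second run, piloting on spare fragments for the shortest that gives a slurry. Otherwise, grind thoroughly in a sterile mortar. Use one method throughout.

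Plate 100 µL, neat and diluted, on blood agar (CO2) and MacConkey for 48 to 72 hours, identifying even sparse growth. Freeze 300 µL for 16S on culture-negative febrile cases, and incubate the remainder in thioglycollate for five days.

Expect roughly 8 to 16 fevers, so reserve half your budget for genome sequencing of paired isolates. Include consent for sequencing, preoperative and pelvic urine, and retention of febrile patients' blood and urine isolates.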